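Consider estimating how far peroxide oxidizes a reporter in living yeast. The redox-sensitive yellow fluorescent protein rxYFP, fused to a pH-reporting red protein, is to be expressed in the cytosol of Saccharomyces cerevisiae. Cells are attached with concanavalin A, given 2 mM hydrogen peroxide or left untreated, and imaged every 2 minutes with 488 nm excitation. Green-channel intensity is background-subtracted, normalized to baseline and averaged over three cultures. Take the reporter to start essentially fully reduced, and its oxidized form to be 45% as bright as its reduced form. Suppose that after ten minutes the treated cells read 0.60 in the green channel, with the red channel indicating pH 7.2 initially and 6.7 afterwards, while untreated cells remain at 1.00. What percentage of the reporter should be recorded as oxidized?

The obvious calculation assigns all the dimming to oxidation. Complete oxidation would lower the signal by 0.55, so a fall of 0.40 gives 0.40 ÷ 0.55, or 73% oxidized.

That requires the brightness of each form to stay constant as the pH changes. However, the YFP chromophore loses its fluorescence under 488 nm excitation when protonated, and its pKa is roughly 6 to 7, close enough for a fall from 7.2 to 6.7 to dim it appreciably. The untreated cells cannot correct for this, because their signal does not include the peroxide-induced acidification.

As a rough illustration, if acidification alone removed 15% of the signal, the corrected reading would be 0.60 ÷ 0.85 = 0.71, or about 53% oxidized. If it removed 25%, the answer would be about 36%.

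The 73% figure is therefore an overestimate, and no percentage should be recorded yet. Measure fully reduced and fully oxidized reporter in permeabilized cells at pH 6.7, relative to reduced reporter at pH 7.2. Calling these values R and O, the percentage oxidized is 100 × (R − 0.60) ÷ (R − O).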